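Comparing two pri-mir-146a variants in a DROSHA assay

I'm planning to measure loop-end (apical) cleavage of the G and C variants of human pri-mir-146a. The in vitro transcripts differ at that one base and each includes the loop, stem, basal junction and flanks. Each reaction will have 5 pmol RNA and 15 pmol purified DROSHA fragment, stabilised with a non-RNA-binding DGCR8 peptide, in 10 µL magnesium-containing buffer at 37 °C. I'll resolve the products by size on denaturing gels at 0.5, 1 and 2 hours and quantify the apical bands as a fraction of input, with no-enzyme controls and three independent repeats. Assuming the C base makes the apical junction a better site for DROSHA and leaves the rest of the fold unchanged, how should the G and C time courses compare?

Each transcript enters the reaction at 0.5 µM, alongside 1.5 µM DROSHA. It can remain uncut, be cleaved from the basal junction or be cleaved from the apical junction. Without the RNA-binding parts of DGCR8 to orient the enzyme, both routes are available, and their shares depend on how well DROSHA recognises each end.

The first concern is that the basal junction could tie up enzyme or consume RNA that would otherwise give apical product. Enzyme is in nominal threefold excess, so severe sequestration is unlikely. Substrate consumption is real, but the basal site is the same in both variants. For two parallel routes, the apical fraction eventually approaches the apical rate constant divided by the sum of both constants, and raising the apical constant increases apical product at every time. As an illustration, tripling an apical rate that initially equals the basal rate raises the final share from 50% to 75%. Competition therefore compresses the fold difference without creating or reversing it. It even preserves a difference after the substrate runs out.

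Once formed, apical fragments could be lost through further cleavage or confused with basal products. However, cutting severs the stem and leaves a much poorer DROSHA substrate, and the two routes give different fragment sizes. Erasing the effect would require substantial selective loss of C products, which nothing here suggests. Recovery and staining should likewise be nearly identical for corresponding fragments, and the no-enzyme lanes will reveal background breakdown.

The C variant should therefore accumulate apical product faster and lie above G at 0.5, 1 and 2 hours, with both curves flattening as substrate is used. If the reactions approach completion, C should reach a higher apical plateau, with correspondingly less basal product. The planned comparison is sound, although the band ratio measures relative yield and may understate the ratio of rate constants.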